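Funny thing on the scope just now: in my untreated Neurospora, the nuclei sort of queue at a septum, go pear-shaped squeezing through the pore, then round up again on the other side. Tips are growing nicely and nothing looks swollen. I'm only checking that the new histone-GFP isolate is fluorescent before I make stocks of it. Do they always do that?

Yes, that's normal for Neurospora. Nuclei are carried toward the growing tips largely by cytoplasmic flow, and because they're wider than the septal pore, they bunch up, squeeze through and round off again. You'll see it most in the big trunk hyphae, where flow is fast, and less in quiet hyphae or at plugged septa.

With bright nuclei and healthy tips, you have what you need, so go ahead and make your stocks. While it's still on the scope, glance at whether the nuclei or conidia are all green. Primary transformants are often heterokaryons and can lose the marker over transfers. Shared cytoplasm can mask that mixture, so if this one hasn't been purified, streak out conidia and stock a fluorescent single colony too, ideally after a few rounds.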